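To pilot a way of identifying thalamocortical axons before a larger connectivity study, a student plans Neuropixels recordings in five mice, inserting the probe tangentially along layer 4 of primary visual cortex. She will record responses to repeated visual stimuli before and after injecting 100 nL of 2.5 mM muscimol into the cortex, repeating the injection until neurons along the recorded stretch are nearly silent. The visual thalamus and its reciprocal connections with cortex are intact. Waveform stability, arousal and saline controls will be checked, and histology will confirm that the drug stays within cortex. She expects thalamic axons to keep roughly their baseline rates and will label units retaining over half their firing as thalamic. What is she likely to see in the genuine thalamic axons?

The plan rests on a reasonable distinction. Muscimol inhibits cortical cell bodies and dendrites, whereas thalamic spikes originate far from the injection and should still arrive in layer 4. If thalamic firing were independent of cortex, units would separate neatly into silenced neurons and unchanged axons. The question is whether a genuine axon could also lose half its firing.

Several routes to that outcome are covered. Histology addresses spread to the thalamus, waveform checks address drift, and the saline and arousal controls address injection damage and changes of state.

However, confining the drug to cortex does not confine its effects. Repeated 100 nL injections sufficient to silence a long stretch of layer 4 are likely to reach layer 6, only a few hundred micrometres below. Its neurons project back to the retinotopically matching thalamus, including the very relay cells whose axons she records. Saline leaves this feedback working, so none of her controls tests the consequence of losing it.

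Feedback both excites relay cells directly and inhibits them through the reticular nucleus and local interneurons. Its removal need not change every cell in the same direction, but there is no basis for assuming that the two influences cancel. Retinal input should preserve visually timed responses, while loss of sustained cortical excitation could lower rates considerably, though experiments that silence cortex have given mixed results on this. Heavy dosing might also affect conduction in the terminal branches. Neither effect has a known size here, so a halving cannot be excluded, and the rule would then discard real axons while selecting those least dependent on cortex.

I would expect genuine thalamic axons to remain active and visually responsive, but with altered and probably often reduced rates, some falling below half of baseline. She should run the pilot without the 50% criterion. Instead, she should identify candidates by persistent, short-latency visual responses while neighbouring neurons are silent, supported by an axonal waveform, and treat the fraction of firing retained as a result to be measured.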